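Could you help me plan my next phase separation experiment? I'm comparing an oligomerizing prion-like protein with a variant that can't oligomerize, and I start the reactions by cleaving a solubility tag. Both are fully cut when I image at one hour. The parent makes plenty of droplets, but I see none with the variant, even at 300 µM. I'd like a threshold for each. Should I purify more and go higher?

Give your present concentrations more time first. Variants like yours can look clear for 10–12 hours after cleavage and still condense, so your threshold could be under 300 µM. Repeat both series, sealing the chambers right after adding protease so they cannot dry. Keep them at one temperature for at least 12 hours, then read parent and variant side by side. That duration is borrowed from one protein system, so reimage at 24 hours and keep going if the threshold is still dropping. Until then, report the variant's threshold as undetermined.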